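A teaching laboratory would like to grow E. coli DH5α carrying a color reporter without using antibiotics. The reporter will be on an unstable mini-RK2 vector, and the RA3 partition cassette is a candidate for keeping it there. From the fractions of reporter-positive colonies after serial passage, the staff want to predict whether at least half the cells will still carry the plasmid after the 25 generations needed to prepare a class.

Begin with what a plate measures. On nonselective agar, cells with and without plasmid both form colonies, so positive colonies divided by all colonies estimates the carrier fraction, F.

Next, count generations. A culture diluted D-fold and regrown to its former density doubles log2(D) times. Two thousandfold passages therefore give about 20 generations.

If carriers decline by a constant proportion p each generation, then F(g) = F(0) × (1 − p)^g. Solving at generation 20 gives p = 1 − [F(20)/F(0)]^(1/20), and the forecast is F(25) = F(0) × [F(20)/F(0)]^1.25. Starting from full carriage, the class needs F(20) to be at least about 0.57.

Now consider what p contains. It combines faulty partition with replication failures and any growth disadvantage of carriers. It thus describes the whole plasmid, and a large value cannot by itself condemn the cassette.

That distinction decides this forecast. Between lac operators on mini-RK2, the RA3 cassette leaves F(20) near a tenth, about the same as no cassette. Putting lacIq on the backbone raises it to roughly two thirds, probably because LacI on the operators blocks ParB from spreading and silencing vector genes. The first value implies a loss of about 11% per generation and only about 6% carriers on class day. The second implies about 2% per generation and 60% carriers. The same cassette would be rejected in one backbone and accepted in the other.

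The procedure follows from this. Enclose the complete cassette between symmetric lac operators, with lacIq, the origin, replication genes, marker and reporter outside. Grow it without IPTG alongside the matching empty vector, whose rapid loss shows that any persistence is due to the cassette. Measure F at 0, 20 and 40 generations, using the last point to check the constant rate.

Finally, calculate F(25) for the lacIq construct. If it exceeds one half, prepare the class without antibiotic. If it falls short, reduce the number of unselected generations until the forecast clears one half.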